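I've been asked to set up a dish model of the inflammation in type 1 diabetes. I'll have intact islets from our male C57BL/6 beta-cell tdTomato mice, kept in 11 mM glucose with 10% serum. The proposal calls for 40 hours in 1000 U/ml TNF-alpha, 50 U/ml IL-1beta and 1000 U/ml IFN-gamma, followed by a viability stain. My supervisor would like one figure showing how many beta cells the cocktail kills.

I should expect roughly half the islet cells to die. It's tempting to put "beta-cell death" on that axis, but this cocktail kills non-beta cells too, so the label would be wrong.

Could I just count red dead cells? No, because tdTomato is lost from dying beta cells, and they would pass for non-beta cells. I have to work from the survivors.

So I'll start vehicle and cytokine wells with equal numbers of similarly sized islets. At 40 hours I'll disperse them, pool in whatever has shed into the medium, and stain with FVS520. On the cytometer I need three clear groups: living red, living non-red and dead, with a heat-killed sample landing in the last. Counting beads will let me check recovery and get absolute numbers. For each living group, treated number divided by vehicle number gives survival.

A gentler cocktail might spare the non-beta cells, but that's an open question, and I'd have to count again to know. I'll plot the two survival values side by side and take beta-cell loss only from the red one.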